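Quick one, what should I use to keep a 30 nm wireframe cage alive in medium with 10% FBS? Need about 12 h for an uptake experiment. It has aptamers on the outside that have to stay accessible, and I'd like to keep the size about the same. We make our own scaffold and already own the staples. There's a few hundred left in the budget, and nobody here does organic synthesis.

I'd coat it with oligolysine-PEG, usually ten lysines on a 5 kDa PEG. It's sold ready made, should fit your budget, works with your existing staples, and protects against both nucleases and low magnesium. Expect it to add a few nanometres.

1. Fold the cages and remove excess staples, which would soak up polymer.
2. Mix at about one lysine amine per DNA phosphate and leave for 30 to 60 minutes at room temperature. Try 0.5:1 and 0.75:1 too, checking size and aggregation by DLS or TEM.
3. Incubate coated and bare cages in your actual medium at 37 °C for 0, 4 and 12 h. Strip the coat with chondroitin sulfate before running the gel, since coated cages barely migrate. If the bare cage lasts 12 h, skip the coating.
4. Test target binding against a scrambled or aptamer-free cage with the same coat, because coating can mask aptamers and alter uptake. Use the lowest ratio that survives.

If binding suffers, try a shorter PEG or put the aptamers on roughly 20 bp duplex stalks. Alternatively, leave the cage bare and reorder only the aptamer strands with a 3′ inverted dT on exposed ends, using heat-inactivated or reduced serum if your cells allow.

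If you make your scaffold by asymmetric PCR, you can also protect a bare cage at the same size with 20% alpha-thio dNTPs (40 µM thio plus 160 µM normal for each base). Don't push the share up, since by about 35% cages start to misfold and survive less well. It may roughly double the intact fraction, but leaves staples and aptamers unprotected, so check folding by AFM or TEM and repeat step 3 in your medium.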